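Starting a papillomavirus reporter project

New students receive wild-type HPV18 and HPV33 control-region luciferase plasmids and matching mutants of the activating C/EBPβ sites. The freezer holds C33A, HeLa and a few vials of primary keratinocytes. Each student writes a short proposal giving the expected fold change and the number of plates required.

A mutant/wild-type ratio reflects the cell as well as the site. Expect roughly 0.25 in HeLa but about 1 in C33A, perhaps because C33A is short of the SWI/SNF ATPases BRM and BRG1.

1. Compare the constructs in all three cell types first, because these expectations rest on sparse evidence and other groups' results vary.
2. Accept a host only if an established activating-site mutant loses activity there. Overexpressed C/EBPβ stimulates even C33A, so it cannot validate a host.
3. Base plate numbers on the accepted host's pilot, since replication cannot supply missing activation.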